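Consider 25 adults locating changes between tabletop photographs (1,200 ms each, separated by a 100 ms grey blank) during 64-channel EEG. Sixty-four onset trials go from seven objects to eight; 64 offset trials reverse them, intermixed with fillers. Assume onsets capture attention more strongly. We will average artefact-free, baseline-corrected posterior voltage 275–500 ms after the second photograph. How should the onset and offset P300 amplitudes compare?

Onsets should produce the larger P300, seen as a more positive mean posterior voltage between 275 and 500 ms.

P300 amplitude generally grows with the attention given to a task-relevant event and with how decisively it is identified. An appearing object that captures attention should therefore evoke a stronger, more consistently timed response than a disappearing one. The two trial types are equally frequent, so neither gains an advantage from rarity, and reversing the same photographs matches the changed objects and their locations. Onset trials do end with one more object, but that small sensory difference should mainly affect earlier visual components. With 64 trials per condition, a within-person comparison across 25 adults is well suited to detecting the difference.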